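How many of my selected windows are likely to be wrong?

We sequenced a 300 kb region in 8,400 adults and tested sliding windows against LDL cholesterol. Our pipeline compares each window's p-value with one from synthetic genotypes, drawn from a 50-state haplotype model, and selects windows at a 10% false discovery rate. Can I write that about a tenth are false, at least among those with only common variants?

Not yet. Your synthetic genotypes are hidden Markov model knockoffs, which can exceed the target with marginal p-values, even with 50 states and common variants. The likely reason is that null windows borrow more signal from causal neighbors than their knockoffs do.

Rerun with sequential regression knockoffs, which tend to hold the target better. Cluster tightly linked variants. Regress each dosage in turn on correlated neighbors outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. Generate five sets jointly.

Score every version of a window by −log10(p), adjusting for ancestry components. Its margin is the top score minus the median of the others. Among margins of at least t, count R real winners and K knockoff winners. Select real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.10.

Then test generator and score together. Simulate hundreds of traits with known causal variants on your genotypes, and average the fraction of selected windows lacking one, counting empty selections as zero. Write "about a tenth" only if the target holds.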